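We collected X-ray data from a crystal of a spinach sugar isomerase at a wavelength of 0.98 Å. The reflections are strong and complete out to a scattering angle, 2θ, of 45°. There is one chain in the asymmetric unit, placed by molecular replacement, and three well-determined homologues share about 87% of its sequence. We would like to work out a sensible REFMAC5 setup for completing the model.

The setup follows from how much the crystal tells us. Each reflection samples a spacing given by Bragg's law, d = λ / (2 sin θ). With θ equal to 22.5°, our limit is 0.98 / 0.765, or about 1.3 Å.

That number decides whether special handling is needed. When data stop short of 3 Å, reflections are scarce, and REFMAC5 benefits from a run restrained to homologues followed by a separate jelly-body run. In that range, riding hydrogens also tend to raise R free by about half a percentage point and are left out by default.

The number of reflections grows as 1/d³, however, so we have about thirteen times as many as the same crystal would give at 3 Å. The data themselves fix the positions of ordered non-hydrogen atoms. Restraining them to a homologue could obscure real differences, and the low-resolution hydrogen penalty gives no reason to drop hydrogens here. Their positions mostly follow from their parent atoms, and their small contribution to scattering is worth modelling. Ordinary refinement is therefore right.

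1. Keep about 5% of reflections aside throughout, so that R free remains an independent check.
2. Run about ten cycles of restrained refinement with standard geometry, automatic weighting and riding hydrogens, using MAKE HYDROGEN ALL. Start with isotropic B factors.
3. Examine the 2mFo − DFc and mFo − DFc maps, and correct side chains and loops that still reflect the search model.
4. Add waters and alternative conformations where density and chemistry support them, refining after each round.
5. Try anisotropic B factors once the model is nearly complete. They raise the parameters per atom from four to nine, which these data can normally support. Keep them if R free falls.
6. Validate with MolProbity, and finish when R free has levelled off and no interpretable difference peaks remain.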